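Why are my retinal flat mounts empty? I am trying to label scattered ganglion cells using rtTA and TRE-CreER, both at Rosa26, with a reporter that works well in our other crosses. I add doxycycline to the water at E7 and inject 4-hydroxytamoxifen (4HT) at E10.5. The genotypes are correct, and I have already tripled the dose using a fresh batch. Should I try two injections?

**Best answer:** Empty retinas like these typically arise when the Tet promoter stays idle through early development and loses inducibility, probably by epigenetic silencing. After about E5, doxycycline induces too little CreER for extra injections to help.

Start doxycycline at E2–E4, counting from the plug, even though 4HT comes a week later. Try 1 mg/mL until a day after injection, then titrate 4HT with that schedule fixed. Avoid starting at conception, which permits recombination without 4HT, and run doxycycline-only litters to check background. Some blanks will remain normal.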